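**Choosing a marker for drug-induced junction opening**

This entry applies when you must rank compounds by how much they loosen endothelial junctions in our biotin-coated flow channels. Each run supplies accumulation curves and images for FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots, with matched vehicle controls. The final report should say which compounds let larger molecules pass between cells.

1. Overlay deposits on cell outlines first, because size ranks only tracers sharing a path. Lines and corner spots indicate junctions.
2. Score compounds using the two proteins' permeabilities relative to vehicle, because both cross junctions.
3. Leave diffusely deposited dots out of the score. They appear to cross cell bodies, and even untreated cultures can give roughly four times avidin's apparent permeability.
4. Confirm dot capture by removing cells before reporting passage, because the evidence is limited and dots inside cells look similar.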